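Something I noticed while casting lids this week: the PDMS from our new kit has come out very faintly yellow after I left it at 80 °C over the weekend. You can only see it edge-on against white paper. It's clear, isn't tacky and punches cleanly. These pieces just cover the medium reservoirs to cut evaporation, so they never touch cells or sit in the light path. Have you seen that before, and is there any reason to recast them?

There's no reason to recast them. A faint yellow tint is a familiar result of keeping PDMS hot for a long time, and a weekend at 80 °C is far longer than it needs. The colour is usually put down to the platinum catalyst or trace ingredients changing with heat, and it can vary between lots, which may be why you noticed it with the new kit. Looking edge-on also sends the light through much more material, so even a tiny tint shows.

Clear, dry to the touch and punching cleanly is what you want from a good cure. A bad mix or an inhibited catalyst would give you soft, tacky or oily patches. The long bake may have made the pieces slightly stiffer, but that doesn't matter for a lid as long as it sits flat on the reservoir. Clean and sterilise them as usual and put them to use. The tint probably won't fade, and it won't affect how they work.

For the next batch, about two hours at 80 °C, or overnight at 60 to 65 °C, is plenty for a standard 10:1 mix a few millimetres thick. If you're pouring on a Friday, you can leave it covered on a level bench over the weekend and give it an hour in the oven on Monday.

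If the same kit will also go into chips or membranes, stick to your normal timed cure for those, because stiffness does matter for anything that stretches. Pouring a small offcut with that batch will show you whether it comes out colourless on the usual schedule, as I'd expect it to.

One thing to remember with these lids is that PDMS lets some water vapour through. If evaporation is still noticeable, make them thicker or lay a coverslip on top, leaving a small vent so that the reservoirs can drain freely.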